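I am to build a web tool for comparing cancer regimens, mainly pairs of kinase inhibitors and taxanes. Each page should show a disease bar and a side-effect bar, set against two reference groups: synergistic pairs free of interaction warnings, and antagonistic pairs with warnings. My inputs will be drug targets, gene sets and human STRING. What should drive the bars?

Path closeness would lengthen both bars for my synergistic references in most cancers, leaving the warned ones looking cleaner. I need propagation: walk from pooled targets with restart 0.5, keep non-seed genes above the ranking's elbow, and calculate preranked enrichment per set. That mostly ranks synergistic references higher for disease and warned references higher for general and liver toxicity, although heart and nerve scores stay inverted.

If these scores merely follow synergy or drug class, a safety label would mislead visitors. I'll display enrichment, split by toxicity type, and label it network association.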